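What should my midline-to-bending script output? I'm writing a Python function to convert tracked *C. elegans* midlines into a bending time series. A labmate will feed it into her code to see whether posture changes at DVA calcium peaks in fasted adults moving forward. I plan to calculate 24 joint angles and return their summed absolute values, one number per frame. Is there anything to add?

Best answer: Return three columns. Around DVA peaks in such worms, undulation briefly strengthens and turning weakens on average, while your sum shows no clear change.

Run PCA on signed angles pooled from wild-type animals to get eigenworms. Center each angle on its time mean and project. Rebuild one posture from eigenworms one and two (undulation) and another from the rest (turning), restoring the means after reconstruction. For every frame, output the summed absolute angles of both, plus your original total. Have your labmate average all three around the same forward-crawling peaks.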